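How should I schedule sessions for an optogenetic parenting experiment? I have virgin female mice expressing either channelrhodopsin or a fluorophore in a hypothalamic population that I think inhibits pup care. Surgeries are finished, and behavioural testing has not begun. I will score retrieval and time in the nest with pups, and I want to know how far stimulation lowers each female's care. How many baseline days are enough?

The usual approach collects stable baselines and then stimulates, but those baselines teach a virgin to parent. With perifornical urocortin-3 neurons, even one unstimulated first encounter can establish care that stimulation no longer overrides, pushing the measured effect towards zero.

So run no baseline days beforehand. Habituate to the room and tether without pups, and skip retriever screening. Test laser ON, OFF, ON, about a day apart, with the same order and light in controls. Counterbalancing would give half your females the risky order.

In each session, put two pups aged one to four days opposite the home nest. Remove them five minutes after first snout contact, or immediately if one is bitten. Keep non-retrievers, with censored latencies.

Test the group-by-session interaction. Expect controls to improve and the deficit to appear mainly in the second ON session, so continue even if day one looks ordinary. Your within-animal contrast is OFF minus second ON, compared with controls.

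The evidence for this order effect is thin and comes from one circuit, so pilot both orders in yours if animals allow.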